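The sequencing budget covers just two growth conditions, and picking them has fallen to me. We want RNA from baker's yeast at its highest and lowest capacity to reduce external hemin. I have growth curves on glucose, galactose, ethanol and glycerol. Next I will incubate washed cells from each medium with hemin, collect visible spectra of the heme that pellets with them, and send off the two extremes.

My choice is only useful if the ferrous heme formed while the cells were intact. Putting the standard 40% pyridine reagent on a pellet drives the 557 nm signal upward, probably because damaged cells spill reductants. Cells from different media might spill different amounts, and there is no established correction. I could end up sequencing a difference in fragility.

So each pellet gets 600 µL of 10% pyridine in 0.2 M NaOH for just 1–2 minutes, followed at once by a full-speed spin. With the cells gone, I can combine 500 µL of supernatant with 125 µL PBS and 375 µL of 40% pyridine in 0.2 M NaOH to reach 20%. All of this happens anaerobically, including sealing the cuvette.

I want four matching scans within 15 minutes before adding dithionite. Percent reduced is 100 times the corrected A557 before dithionite, divided by the value after. I'll pick the two media from slopes over several hours, because some heme can already look reduced at time zero.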